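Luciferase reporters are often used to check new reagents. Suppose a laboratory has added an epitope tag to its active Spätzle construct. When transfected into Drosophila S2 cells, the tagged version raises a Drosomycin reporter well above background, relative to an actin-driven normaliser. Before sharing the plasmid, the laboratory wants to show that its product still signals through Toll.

Most people would first silence Relish, expecting a Toll response to survive. However, Spätzle-induced Drosomycin reporter activity in S2 cells needs Relish as well as Dorsal, so a sound construct could fail that test. Silence upstream components instead. MyD88 dsRNA should largely remove induction, whereas Imd or Kenny dsRNA should spare it. Confirm that the latter two work by showing that they suppress an Attacin A reporter stimulated with heat-killed E. coli. Laboratories differ on the Relish requirement, so first try all these knockdowns in your cells with untagged Spätzle.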